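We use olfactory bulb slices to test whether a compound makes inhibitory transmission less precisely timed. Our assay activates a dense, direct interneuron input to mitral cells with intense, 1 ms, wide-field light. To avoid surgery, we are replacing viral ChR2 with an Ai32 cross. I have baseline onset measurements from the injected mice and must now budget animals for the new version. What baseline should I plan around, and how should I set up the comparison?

Many people would budget for a later and much noisier baseline, perhaps doubling the jitter. That treats delay and variability as one quantity, and could lead you to request animals you do not need. Weaker expression may postpone axonal spikes, but intense light can postpone them by nearly the same amount each time, leaving their standard deviation unchanged.

Plan provisionally for a longer mean latency and your present low jitter.

First, record a small Ai32 pilot with unchanged light and temperature. Measure flash-to-current onset in individual sweeps, inspect for drift, and calculate each cell's mean and standard deviation. This pilot matters because the evidence for preserved jitter comes from striatum, and your input could differ. If responses fail or scatter, test a range of light powers.

Next, base your sample size on how much those jitter values vary between cells and animals, and on the smallest drug effect you care about.

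Finally, compare compound with vehicle within Ai32 mice. Using the old viral baseline could make the expression delay look like a drug effect.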